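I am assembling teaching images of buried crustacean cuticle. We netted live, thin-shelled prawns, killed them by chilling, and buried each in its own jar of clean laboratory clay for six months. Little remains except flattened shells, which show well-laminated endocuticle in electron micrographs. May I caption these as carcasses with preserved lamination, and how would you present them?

Yes, use that caption. Trouble arises when someone infers a carcass from lamination in a thin-shelled prawn of unknown history, because moults can look just as well layered. You put a dead animal into each jar, so its identity is already known and needs no further test. Choose clear images, add scale bars, and mark the inner and outer faces where you can identify them. Give the species, body position and burial time, and state that the animals were buried whole after death.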